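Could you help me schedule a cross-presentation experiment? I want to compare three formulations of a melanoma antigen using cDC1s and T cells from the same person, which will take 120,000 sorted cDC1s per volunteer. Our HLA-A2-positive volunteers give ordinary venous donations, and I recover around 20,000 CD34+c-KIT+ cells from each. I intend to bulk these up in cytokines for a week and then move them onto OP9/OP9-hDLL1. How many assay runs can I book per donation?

Secure the cell supply before booking. Without mobilization, adult progenitors may stall in cytokines and yield little on OP9 stroma. Seed 1,000 freshly sorted cells straight onto 2,250 irradiated human marrow mesenchymal stromal cells plus 750 irradiated OP9-hDLL1 per well, with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. Over two to three weeks, expect around 100-fold growth, although only some cells will be XCR1+CLEC9A+. Labs disagree, so pilot this beside your planned culture. Runs per donation equal progenitors × gated yield per progenitor × sorting recovery ÷ 120,000, rounded down.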